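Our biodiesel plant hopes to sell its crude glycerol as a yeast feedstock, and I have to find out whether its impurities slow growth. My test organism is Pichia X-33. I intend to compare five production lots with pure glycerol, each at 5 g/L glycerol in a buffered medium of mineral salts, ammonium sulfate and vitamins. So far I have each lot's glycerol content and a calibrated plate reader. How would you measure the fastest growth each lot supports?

Put histidine in the inoculum culture and the assay medium before comparing lots. Despite its wild-type label, X-33 makes histidine poorly because of a C557G change in His4. In your recipe, that bottleneck could set the pace in every well, lowering the rates and possibly hiding a mildly inhibitory lot.

Begin with pure glycerol and replicate wells containing 0, 40 or 80 mg/L filter-sterilized L-histidine. Keep them well aerated, read them at least hourly, and fit the straight portion of ln(OD) versus time to obtain µ. Settle on a concentration once twice as much brings no gain. The size of the penalty on glycerol is uncertain, so calculate your own as 1 − µ(without)/µ(with).

Next, test every lot at that concentration with its own cell-free blank, and report µ(lot)/µ(pure) along with the strain and dose.

If customers want figures for wild-type Pichia, run the assay with Y-11430 (CBS7435). Even when supplemented, X-33 retains an altered cell wall and more than 70 other mutations from its parent, GS115.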